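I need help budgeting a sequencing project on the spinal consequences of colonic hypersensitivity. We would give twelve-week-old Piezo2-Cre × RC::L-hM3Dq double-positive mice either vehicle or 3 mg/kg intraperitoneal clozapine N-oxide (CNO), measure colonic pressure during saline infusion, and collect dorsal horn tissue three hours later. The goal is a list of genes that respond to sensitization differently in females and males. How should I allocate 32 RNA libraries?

Change the animals before allocating libraries. That dose kills young adult females of this cross, though males tolerate it. Reducing it won't rescue the comparison, because females breathe laboriously for hours above about 0.01 mg/kg, and no safe, effective dose is established. Their RNA could reflect respiratory distress.

Instead, take Piezo2-Cre mice without the hM3Dq allele. Mix 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry (Addgene 44361-AAVrg) with 20 µL of saline, and inject the colonic muscle at four points spanning 1 cm, 3 cm from the anus. Two months later, record baseline pressure, give vehicle or 2 mg/kg intraperitoneal CNO, and record again while observing breathing. At collection, confirm mCherry in the T13–L2 and L6 dorsal root ganglia and its absence from L4.

This preparation spares female breathing, but produces detectable sensitization only in males; a small female effect remains possible. Your gene list therefore cannot assume that both sexes were sensitized. Allocate eight libraries to each sex and treatment, test the sex-by-treatment interaction for pressure and expression, and frame the project as responses to activating colon-innervating neurons.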